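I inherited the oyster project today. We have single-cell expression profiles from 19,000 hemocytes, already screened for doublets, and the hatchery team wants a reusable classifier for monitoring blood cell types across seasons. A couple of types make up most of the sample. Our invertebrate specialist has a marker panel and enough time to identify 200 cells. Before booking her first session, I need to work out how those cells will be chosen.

I should put the most uncertain hemocytes in front of her every round. Her first 20 or so will be the best marker matches, taken type by type. Those give me a random forest on roughly 20 principal components. From then on, I will turn each unlabeled cell's predicted probabilities into entropy, H = −Σ p log₂ p, collect labels for the ten largest values, and rebuild the forest until her 200 are used.

I can feel the pull of aiming lower, say at the 75th percentile, in case a few stuck-together cells survived screening. But that would not buy me a safe halfway result. With filtered data, it is liable to leave me behind plain random selection. Any suspected clumps can be examined and thrown out one at a time.

I will also watch for types that never turn up, since a lookalike can be misassigned with confidence.

I do not know how large the advantage is in oysters. If I can obtain annotated hemocytes, I will simulate this and random selection at 200 labels, comparing held-out balanced accuracy over about ten splits.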